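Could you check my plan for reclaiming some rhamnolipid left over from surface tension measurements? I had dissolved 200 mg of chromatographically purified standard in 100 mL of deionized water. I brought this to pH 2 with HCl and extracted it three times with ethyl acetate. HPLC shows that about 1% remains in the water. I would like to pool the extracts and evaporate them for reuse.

Your plan is sound. Disappearance from water can overstate recovery in culture supernatants, where proteins and peptides probably form a product-trapping layer between the phases at an unsuitable pH. You started with purified standard in deionized water, so those materials are absent, and there is no reason to fine-tune the acid.

At pH 2, rhamnolipid is protonated and favors ethyl acetate. You can reasonably take about 99% as transferred. Pool the upper layers, dry them over sodium sulfate, filter and rinse with fresh solvent. Then evaporate and dry to constant weight.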